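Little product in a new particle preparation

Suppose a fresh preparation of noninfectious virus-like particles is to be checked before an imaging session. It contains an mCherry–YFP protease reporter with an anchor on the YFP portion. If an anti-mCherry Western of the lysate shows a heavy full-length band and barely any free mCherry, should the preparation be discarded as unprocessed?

This pattern can accompany substantial cleavage. In such particle lysates, anti-mCherry reports a fraction several times lower than anti-GFP, and transfer-free release measurements fit anti-GFP better. The mCherry ratio follows broad trends but may badly understate the amount cut.

Rerun the lysate in paired lanes, probing for mCherry and, with anti-GFP, for YFP. Compare product/(product + full-length) on unsaturated images. Then permeabilize particles and image whether mCherry escapes, as the anchor retains uncut reporter. Discard the preparation as unprocessed only when anti-GFP shows mostly precursor and the mCherry stays inside.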